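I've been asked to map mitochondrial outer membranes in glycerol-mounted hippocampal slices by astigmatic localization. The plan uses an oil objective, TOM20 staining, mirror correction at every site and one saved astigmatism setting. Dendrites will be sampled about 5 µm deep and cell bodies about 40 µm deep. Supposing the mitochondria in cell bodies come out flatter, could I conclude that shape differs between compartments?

My two groups differ in how much specimen the light must cross. Wherever height is inferred from an image's shape, distortion gathered on that journey can weaken the cue, so equal objects needn't measure equal.

For me, the higher-order spherical aberration that the mirror leaves will make deep spots too round. The surface calibration will assign them heights too close to focus, flattening the cell-body mitochondria. I couldn't credit that result to biology, even with crisp lateral detail.

I need stronger astigmatism at the deeper sites. I'll simulate the point spread function at both depths, remove only the modes our mirror handles, and find the amplitudes that reproduce the coverslip curve of wx − wy against z. I'll add those after correction, and compare compartments only once stage steps, adjusted for focal shift, read correctly in both.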